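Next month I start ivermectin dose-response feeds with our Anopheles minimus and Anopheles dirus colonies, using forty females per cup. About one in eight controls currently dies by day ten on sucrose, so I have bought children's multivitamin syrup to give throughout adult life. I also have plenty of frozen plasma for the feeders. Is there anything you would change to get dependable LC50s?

I would change both the meal and the diet. Put the drug in fresh whole blood. Plasma would push your An. minimus LC50 down and your An. dirus LC50 up, without any warning from controls, so one conversion factor cannot rescue both.

Offer newly emerged adults 5% syrup with 5% sucrose, and replace it with 10% sucrose after 48 hours. Continuing longer can make An. dirus look substantially more tolerant. The short course may reduce control deaths, though evidence is limited. Leave some siblings unsupplemented to check survival and LC50 agreement.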